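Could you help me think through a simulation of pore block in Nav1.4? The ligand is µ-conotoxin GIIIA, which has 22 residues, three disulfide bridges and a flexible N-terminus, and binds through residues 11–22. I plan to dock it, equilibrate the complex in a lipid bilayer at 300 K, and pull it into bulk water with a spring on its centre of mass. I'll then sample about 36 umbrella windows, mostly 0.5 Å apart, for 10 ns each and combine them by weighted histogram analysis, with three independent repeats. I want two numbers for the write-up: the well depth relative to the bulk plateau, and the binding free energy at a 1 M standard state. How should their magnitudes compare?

I need to ask what each number uses as its reference. The well depth compares a thin slice at the binding site with an equally thin slice of simulated bulk. The standard free energy compares the whole bound state with a free ligand having 1,661 Å³ available. These volumes do not automatically cancel.

With the plateau set to zero, the binding constant is the lateral area available in bulk multiplied by the integral of exp(−W/kT) across the well. The standard free energy is therefore the negative well minimum plus kT ln(1,661 Å³/AL), where A is that area and L is the well's effective thermal width, roughly 1–2 Å.

My main concern is what sets A. A cylinder of radius 8 Å gives about 200 Å² and weakens binding by roughly 1 kcal/mol. A stiff lateral spring allowing about 1 Å² gives roughly 4 kcal/mol, before allowing for its effect on the bound state. With no lateral restraint, the area is poorly defined in 10 ns, and the correction could vanish or reverse. I would specify a cylinder wide enough to leave the bound pose undisturbed.

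I also wonder whether the plateau represents free peptide. The windows span only about 18 Å, and this strongly cationic ligand may still feel the acidic vestibule or tumble incompletely. That could shift the depth by a few kT in all three repeats, so I would check the outer windows for flatness, lost contacts and free rotation. It would shift both numbers together, however, leaving their difference largely intact.

With ordinary lateral confinement, I expect the 1 M binding free energy to be smaller in magnitude than the well depth, by roughly 1 kcal/mol for a generous cylinder and up to about 4 for tight confinement. I would report both, with the restraint geometry and conversion stated.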